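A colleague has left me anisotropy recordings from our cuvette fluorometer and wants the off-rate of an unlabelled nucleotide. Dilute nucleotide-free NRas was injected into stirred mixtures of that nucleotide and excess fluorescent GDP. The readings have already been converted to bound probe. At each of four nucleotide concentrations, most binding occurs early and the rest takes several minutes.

These curves arise as probe captures available protein. Late binding could follow competitor release, or slow conversion of protein that initially cannot bind. KRas fits suggest such conversion, but I must check NRas myself.

I will record the same batch without competitor for equally long. Excess probe should give one exponential. If a slower rise follows, I will add non-binding ⇌ competent protein, starting at equilibrium, to both ligands' binding reactions and fit all five curves with shared constants. Otherwise, I risk handing back the protein's conversion rate as the nucleotide's off-rate.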